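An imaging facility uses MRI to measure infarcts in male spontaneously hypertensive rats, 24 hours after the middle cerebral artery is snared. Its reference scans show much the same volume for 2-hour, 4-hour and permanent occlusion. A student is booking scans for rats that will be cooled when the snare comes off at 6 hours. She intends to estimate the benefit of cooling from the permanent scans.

Infarct volume reflects both lost blood flow and any harm from its return, so it can exceed the permanent value.

**Does the early plateau predict the 6-hour volume?** No. It shows that rescue has ended, but reflow injury can start later.

**What should she expect without cooling?** She should plan on roughly 1.5 times the permanent volume. Evidence is sparse and mixed across laboratories, so she should check against concurrent permanent animals.

**Which comparison tests cooling?** She needs uncooled rats also released at 6 hours. Permanent controls could hide real protection.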